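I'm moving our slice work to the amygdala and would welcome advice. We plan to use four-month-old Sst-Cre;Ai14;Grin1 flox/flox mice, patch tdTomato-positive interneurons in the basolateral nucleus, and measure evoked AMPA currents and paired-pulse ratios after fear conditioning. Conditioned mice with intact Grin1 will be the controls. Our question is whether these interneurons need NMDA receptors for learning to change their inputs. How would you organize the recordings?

Begin with a calibration, because tdTomato does not guarantee receptor loss. Among juvenile CA1 neurogliaform cells, Nkx2.1-Cre removes nearly all synaptic NMDA current by days 16–21, whereas Htr3A-Cre leaves about half of labeled cells with NMDA/AMPA ratios above 1. Neither figure can be assumed for your driver in adult amygdala.

Patch about 15 labeled mutant cells across several four-month-old animals, along with Sst-lineage controls of the same age. With inhibition blocked, measure the AMPA peak at −70 mV. Add 5 μM DNQX and measure the NMDA peak at +50 mV without adjusting the stimulus. Take your cutoff from the bottom of the control NMDA/AMPA range instead of borrowing the hippocampal value. Inspect absolute NMDA currents too, since conditioning might enlarge AMPA responses.

If almost every labeled mutant cell lacks NMDA current, pool them. If many overlap the controls, add recordings, finish each with the ratio measurement, and compare cells below your cutoff with the escapers, with comparable unlabeled interneurons and with your Grin1-intact mice.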